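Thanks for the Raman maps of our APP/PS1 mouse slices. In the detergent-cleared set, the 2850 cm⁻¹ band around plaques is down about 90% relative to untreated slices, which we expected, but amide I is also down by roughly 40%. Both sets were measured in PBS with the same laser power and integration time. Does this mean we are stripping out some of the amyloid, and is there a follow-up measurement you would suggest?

Not necessarily, and my best bet is that the plaque cores are largely still there. Fibrillar amyloid resists detergent well, although soluble and diffuse Aβ can wash out. Amide I reports all protein, so it cannot establish amyloid loss alone.

The likely contributors, in order, are:

1. Lipid signal has gone from the same window. Unsaturated lipids contribute near 1655 to 1660 cm⁻¹, as do sphingolipid amides. Check phenylalanine at 1003 cm⁻¹, which should hold steady if this is the whole explanation.
2. Swelling has diluted the protein. Just 19% linear expansion gives a 40% drop, so measure slice dimensions and correct for volume, remembering that cores may swell less.
3. Other proteins have been extracted. This would lower phenylalanine in plaque-free tissue even after volume correction.
4. The optical sampling has changed. Clearing alters scattering, so identical settings don't guarantee comparable counts. Measure at matched depths, using the water band as a rough reference.

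The quickest check uses the existing maps. Compare core, halo and distant tissue, fitting the β-sheet component near 1665 to 1670 cm⁻¹ separately. A preserved core signal above background would favour retained amyloid. Avoid normalising to the CH stretch or total area, since both depend on lipid.

For a direct answer, I'd measure Aβ40 and Aβ42 by ELISA in formic acid extracts of cleared and adjacent buffer-only slices, ideally paired from at least three mice. Assay the spent clearing solution too, diluting out the detergent and checking spike recovery. Express amounts per original tissue volume, because total protein may change.

If the slices are hydrogel-embedded, extraction will be unreliable, so map the same plaques before and after clearing instead. Follow with thioflavin S and an Aβ antibody alongside untreated slices to assess compact and diffuse deposits. Do the staining last, as dye fluorescence can swamp the Raman signal.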